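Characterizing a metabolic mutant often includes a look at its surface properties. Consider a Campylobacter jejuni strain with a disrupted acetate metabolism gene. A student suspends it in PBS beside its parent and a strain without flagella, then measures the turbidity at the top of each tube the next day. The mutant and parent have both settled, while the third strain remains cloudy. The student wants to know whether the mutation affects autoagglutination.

Answering "no" would mistake well-separated controls for a sensitive assay. They show that PBS detects complete loss of flagella, but a partial loss can still pass as normal. The suspension medium can decide the outcome: Mueller-Hinton (MH) broth containing 0.002% Tween-20 can uncover a defect that neither PBS nor unsupplemented broth shows.

Collect overnight growth from MH agar, ideally using three independent mutant clones to guard against phase variation. Bring each strain to an OD600 of 1.0 in the Tween medium, with 5 mL in each of three glass tubes. Withdraw the top 1 mL for a starting reading, and leave the remainder still, in air, at room temperature. Sample likewise at 24 and 48 hours. Percent autoagglutination is the fall in OD divided by the starting OD, multiplied by 100.

The primary endpoint is 24 hours, because differences can fade later. A partly impaired mutant lies between the parent and the aflagellate strain. These conditions are not widely validated, so test PBS and plain broth in parallel and report each result.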